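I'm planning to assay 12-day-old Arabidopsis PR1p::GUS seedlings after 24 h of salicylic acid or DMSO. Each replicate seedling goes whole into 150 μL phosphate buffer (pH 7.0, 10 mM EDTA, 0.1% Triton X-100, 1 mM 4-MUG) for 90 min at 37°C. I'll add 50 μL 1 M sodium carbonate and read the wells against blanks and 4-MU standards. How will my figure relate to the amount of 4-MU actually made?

Your standards and samples differ mainly in that one contains a seedling, so the question is whether each ingredient lets 4-MU fluoresce equally in both.

The carbonate ends up at 0.25 M, comfortably overwhelming a typical 50 mM phosphate buffer and the EDTA. That gives a pH around 10 or above, well past the 4-MU pKa of about 7.8, so GUS stops and nearly all the product becomes the bright anion. EDTA also ties up calcium and magnesium that might otherwise form a haze. Triton makes membranes leaky, and neither its micelles nor the plate should hold much of that anion. Alkaline hydrolysis of 4-MUG is slow over a prompt reading and is covered by substrate blanks.

The seedling could retain product or convert some to a dark glucoside. However, it occupies roughly a few microlitres out of 200, so it would need to concentrate 4-MU about tenfold to hide much. Detergent and alkali favour release, and leaky cells lose the UDP-glucose needed for conjugation. Carried-over DMSO is negligible, and salicylate is excited near 300 nm, so it contributes little at 365 nm.

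The more plausible loss is optical, because leaves can shade the beam, and Triton and alkali release some absorbing pigments and phenolics. A small, unground seedling should release little, so I would roughly expect losses of a few percent up to 20%, similar in both treatments. Spiking known 4-MU into a stopped seedling well would measure that.

Your figure should therefore be a good estimate of the 4-MU made, perhaps slightly low, and the treatment comparison should hold. Make the standards in the same buffer and carbonate at 200 μL, mix well, and read at about 365/455 nm within the linear range. Calculate amounts using the full 200 μL, so that 1 μM means 0.2 nmol, and report product per seedling per 90 minutes.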